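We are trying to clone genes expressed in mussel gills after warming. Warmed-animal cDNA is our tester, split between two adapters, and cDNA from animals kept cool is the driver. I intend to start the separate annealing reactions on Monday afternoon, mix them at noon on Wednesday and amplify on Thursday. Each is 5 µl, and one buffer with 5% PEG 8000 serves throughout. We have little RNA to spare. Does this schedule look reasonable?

What stands out is a first hybridization of nearly two days followed by a second in the same 5% PEG. By Wednesday, subtraction should be well advanced, but the remaining single strands will barely be annealing. Mixing two equally depleted tubes makes neither more concentrated. You could form so few hybrids carrying both adapters that Thursday's PCR gives nothing.

Keep your calendar and change Wednesday's handling. Join the reactions without denaturing, then mix 2.9 µl of 50% PEG into the 10 µl. This gives about 15%, which raises the effective DNA concentration and gets pairing going again. Hold at 68 °C for 24 hours before dilution, end filling and nested suppression PCR. If that addition is impossible, cut the first incubation to about 8 hours and expect more background.

The rough 18-hour limit for unchanged buffer comes from mammalian material, so it may differ in mussels. If you can spare any cDNA, spike the tester with a foreign marker and try short and long incubations with and without extra PEG. Look for product first, then measure marker enrichment by qPCR.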